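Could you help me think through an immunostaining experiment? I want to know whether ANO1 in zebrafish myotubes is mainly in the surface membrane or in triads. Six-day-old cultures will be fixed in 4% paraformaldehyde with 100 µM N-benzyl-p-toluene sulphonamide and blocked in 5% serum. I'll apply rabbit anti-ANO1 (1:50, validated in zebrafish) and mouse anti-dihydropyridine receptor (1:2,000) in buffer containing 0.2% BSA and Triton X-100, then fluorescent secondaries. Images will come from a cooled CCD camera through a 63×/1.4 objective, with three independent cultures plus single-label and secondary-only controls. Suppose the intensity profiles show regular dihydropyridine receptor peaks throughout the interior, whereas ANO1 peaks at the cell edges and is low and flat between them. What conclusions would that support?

A flat interior signal is only informative if the method could have revealed a triadic protein, so the first question is whether fixation, antibody access or optical blur might have hidden one.

Your dihydropyridine receptor channel largely answers that. The receptor sits in triadic T-tubule membrane, and its regular peaks show that, in the very same cells, the triads survived fixation, antibodies reached the interior and the optics resolved the pattern. That is as expected, since a 1.4 NA objective resolves roughly 0.25 µm and triad rows lie roughly 2 µm apart. Out-of-focus light reduces contrast in both channels, so it would not erase ANO1 striations alone.

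The edge staining also shows that the validated ANO1 antibody recognises its epitope after this fixation. To miss a major triadic pool, you would need that epitope to be masked specifically in triads while remaining accessible at the surface, and nothing here suggests that. Your single-label and secondary-only controls cover bleed-through and secondary antibody background.

Provided those controls are clean and the pattern holds across the three cultures, the profiles support the conclusion that ANO1 in these six-day zebrafish myotubes lies mainly in the surface membrane, with no detectable enrichment in triads. A small pool below the detection limit remains possible, but the answer to your question is the sarcolemma.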